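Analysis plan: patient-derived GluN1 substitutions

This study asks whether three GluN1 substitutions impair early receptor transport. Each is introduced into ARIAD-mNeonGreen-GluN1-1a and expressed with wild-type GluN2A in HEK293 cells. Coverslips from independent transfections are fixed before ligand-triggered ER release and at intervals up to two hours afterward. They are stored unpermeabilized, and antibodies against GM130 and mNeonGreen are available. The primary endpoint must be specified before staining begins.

The primary endpoint will be anti-mNeonGreen surface staining 60 minutes after release, background-subtracted, divided by each cell's native mNeonGreen fluorescence and normalized to released wild type. GM130 colocalization will not rank the substitutions, because even normal GluN1/GluN2A is expected to reach the surface without detectably collecting in the Golgi.

Since laboratories disagree on this behavior, we will verify it with a wild-type time course, using GluN1/GluN3A at 0 and 30 minutes as a Golgi-accumulating control. Enrichment of that control alone, together with GluN1/GluN2A surface delivery, will confirm our choice.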